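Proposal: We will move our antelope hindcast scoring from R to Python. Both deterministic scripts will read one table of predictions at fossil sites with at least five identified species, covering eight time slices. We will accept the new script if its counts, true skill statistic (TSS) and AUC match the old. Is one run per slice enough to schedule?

Review: The test records have passed a quality screen, which can distort a result whenever the survivors differ from the whole that they supposedly represent. Species-rich fossil sites, including those lacking the antelope, can concentrate in predicted-suitable areas. Keeping only those can lower specificity, TSS and AUC while raising sensitivity, which would matter in a claim about the model's skill.

The claim here, however, is only that two scripts agree. They read the same table, so any shift caused by the screen reaches both equally and cannot make correct implementations disagree. Since neither uses random numbers, repeats would add nothing. Keep the five-species minimum and schedule one run of each script per slice.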